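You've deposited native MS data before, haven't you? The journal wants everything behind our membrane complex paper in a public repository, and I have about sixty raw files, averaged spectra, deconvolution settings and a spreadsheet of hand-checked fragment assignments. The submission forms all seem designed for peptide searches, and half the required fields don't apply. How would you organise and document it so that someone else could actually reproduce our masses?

I haven't deposited data myself, but I'd use a partial submission to PRIDE or MassIVE, which gives you a ProteomeXchange accession without standard peptide identifications. Enter "no enzyme" or "not applicable" where allowed, explain the native workflow in the protocol text, and ask the helpdesk how to classify your assignment table. Zenodo is simpler if the journal accepts a general repository.

Group files into raw data, averaged spectra, deconvolution and assignments, with mzML copies and plain text spectra. Add one CSV manifest linking each raw file to its sample, buffer, instrument settings, averaged scan range, configuration file, reported mass and figure panel. Keep filenames unique, because repositories may flatten folders.

In a README, give software versions, calibration, smoothing, baseline subtraction and how you calculated uncertainties. Include the actual deconvolution configuration files and exact construct sequences, with tags, modifications and ligands. Export the fragment assignments as CSV with source file, ion type, charge, observed and calculated m/z, and ppm error. State whether masses are average or monoisotopic and what your manual acceptance criteria were.

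Before submitting, have a colleague reproduce one intact mass and one fragment assignment using only the deposit. Anything they have to ask belongs in the README. Then keep the dataset private and send the journal the reviewer login.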